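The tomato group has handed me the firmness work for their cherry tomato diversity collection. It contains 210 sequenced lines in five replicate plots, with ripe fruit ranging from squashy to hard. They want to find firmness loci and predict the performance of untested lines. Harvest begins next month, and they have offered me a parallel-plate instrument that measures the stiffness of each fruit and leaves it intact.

A stiffness reading arises when plates push on a whole fruit, stretching its skin and deforming its flesh against the water pressure inside. Fruit size affects the contact too. I would receive all of that as one number, in which an allele that toughens skin but softens flesh could disappear.

In strawberry, separate hand ratings of skin and flesh can retain much more genetic signal than compression. That evidence is limited, the blending explanation is untested, and tomato is built differently. I will therefore collect both kinds of data and test them here.

First, I will bring the assessors together to agree on technique and on two scales of 1 to 9. Skin will run from very fragile to very strong, and flesh from very soft to very firm. We will start with a thumb rub and a gentle squeeze, checking that rubbing really distinguishes tomato skins.

Second, we will assess three equally ripe fruits from comparable truss positions per plot on harvest day. The plates come first, while the fruit is unhandled. Each record will carry both ratings, the assessor and the date.

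Third, I will fit rating = line + harvest date + assessor + error for each tissue, with line fixed and date and assessor random. I will test those random effects and block using likelihood ratios, then extract adjusted line means and weight them by replication.

Fourth, I will compare H² = Vg/(Vg + Ve/r), where Vg is variance among lines, Ve is residual variance and r is the replicate count. Across about 100 random 80:20 splits, I will also correlate genomic predictions with the held-out means. Both ratings remain primary unless the plates perform at least as well on these two checks, which they might if our fingers cannot separate the harder lines.

Finally, if the signal is spread over many loci, I will recommend genomic prediction over selecting on single markers.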